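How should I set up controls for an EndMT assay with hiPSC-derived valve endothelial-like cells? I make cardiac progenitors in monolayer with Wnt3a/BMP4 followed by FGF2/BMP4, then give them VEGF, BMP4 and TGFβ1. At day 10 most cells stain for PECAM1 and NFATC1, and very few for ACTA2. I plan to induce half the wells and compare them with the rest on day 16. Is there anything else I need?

The usual approach is to accept a batch on day-10 staining, but that cannot tell you whether the controls will stay endothelial. Cells made your way can look clean and then largely lose PECAM1 and NFATC1 by day 16 without induction, probably because BMP4 and TGFβ1 themselves promote EndMT. Your induction would then look weaker than it is. Unless you have shown that your batches stay stable, rederive them with VEGF alone.

1. Make progenitors as before. On day 4, replate them on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for the first day.
2. Feed every other day with E6 and 100 ng/mL VEGF. Leave out BMP4, TGFβ1 and FGF2.
3. On day 10, save baseline samples and measure yield by flow cytometry. Expect roughly 85–90% positivity for each of GATA4, PECAM1 and NFATC1. Other progenitor protocols can yield far less.
4. Keep controls in the full 100 ng/mL VEGF until day 16, since lower doses are unproven. Give induced wells E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in place of VEGF.
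5. Compare both day-16 groups with the baseline. Controls should retain cobblestone shape, PECAM1 and nuclear NFATC1, with no marked rise in COL1A1, POSTN, CDH2 or TWIST1. Expect ACTA2 in around 15% of control cells and about half of induced cells.

That last comparison is what qualifies the protocol, so repeat it for every line. The recipe rests on one line followed to day 16, and other labs' results are mixed. Drift timing also varies, with some cultures lasting several passages, so stain your own uninduced wells over time.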